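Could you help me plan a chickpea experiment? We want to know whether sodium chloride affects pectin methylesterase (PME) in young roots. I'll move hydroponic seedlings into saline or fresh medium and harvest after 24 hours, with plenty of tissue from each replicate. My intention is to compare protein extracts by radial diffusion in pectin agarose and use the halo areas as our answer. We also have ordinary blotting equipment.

Keep that comparison, but treat it as a measure of extractable activity. Salt-treated Arabidopsis shows no detectable change by that measure, yet its soluble pectin gives stronger de-esterification signals, and sodium salt added to the gel greatly increases measured activity. One possibility is that extraction separates the enzyme from salt that was stimulating it. The pattern isn't established for chickpea, so test it as follows.

1. Extract all roots alike. A buffer containing 500 mM KCl works.
2. Prepare gels with 0.1% highly esterified pectin, 1% agarose, 12.5 mM citric acid and 50 mM Na₂HPO₄ at pH 7.0. Supplement one with 100 mM NaCl and its partner with water. Even the partner contains 100 mM sodium from the phosphate.
3. Alongside your planned comparison, split one untreated extract between these gels. Load 5 µg protein in matched buffer volumes, with boiled extract on each gel. Incubate overnight at 37°C, stain and measure halo areas.
4. Make alcohol-insoluble residue from treated and untreated roots. Boil 2–3 mg in 250 µL water for 1 h, repeat with fresh water, and combine that sample's supernatants.
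5. Dot-blot 5 µg sugar per sample, including controls de-esterified in Na₂CO₃ at pH 11.
6. Probe with 2F4 in 20 mM Tris-HCl at pH 8.2, 0.5 mM CaCl₂ and 150 mM NaCl. The calcium is essential. Back this with LM18 or JIM5. Don't depend on LM19 or LM20, which show little or no response in Arabidopsis.

Different halos in step 3 mean that your assay is salt-sensitive, while matching halos leave a wall change possible. Stronger dots from treated roots show a change in the soluble fraction, which could reflect either enzyme action or easier extraction of pectin that was already de-esterified. Reserve tissue from every replicate, and run the blots whatever the halos show.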